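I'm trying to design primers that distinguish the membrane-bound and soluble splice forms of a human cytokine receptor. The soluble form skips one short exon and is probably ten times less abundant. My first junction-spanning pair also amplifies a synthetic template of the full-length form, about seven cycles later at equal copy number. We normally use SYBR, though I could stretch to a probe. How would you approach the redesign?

I would keep SYBR and shift the junction primer so that only about four or five bases at its 3′ end reach across the skip junction. A longer overhang can prime on full-length template by itself. Seven cycles is roughly 130-fold discrimination, so a tenfold excess currently adds about 8% to your soluble signal.

- Compare those terminal bases with the competing sequence in the skipped exon, and maximise mismatches in the last three positions. If the sequences are similar, try the junction primer in the opposite orientation.
- Order three or four variants, with amplicons of 80 to 150 bp. Test at 60 to 66°C with 100 to 200 nM primer and a non-proofreading hot-start polymerase.
- If needed, add a deliberate mismatch at the third base from the 3′ end, then recheck efficiency.
- Measure the membrane form with one primer inside the skipped exon.

Aim for at least ten cycles of discrimination and 90 to 110% efficiency. Validate by titrating soluble template into a constant 10-fold and 100-fold excess of full-length, relative to your expected soluble level.

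If that fails, use flanking primers with a short MGB or LNA probe across the skip junction. Both forms will amplify and compete, so repeat the mixture test, and consider digital PCR if the rare form is suppressed.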